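Neural tracing is meant to reveal where one group of neurons sends its fibers. An injection into the mouse cerebellar nuclei may look neatly confined, yet also label a neighboring group, probably because fluid runs along a nerve tract. The neighbors' connections are then wrongly credited to the cerebellum.

Liposome selection is meant to identify genes for working enzymes. Each gene sits in its own membrane sac and should be copied only if its enzyme makes a required nucleotide. Inactive genes nearby are copied anyway, probably using escaped nucleotide. Both methods overcount because apparent containment is taken for real containment.

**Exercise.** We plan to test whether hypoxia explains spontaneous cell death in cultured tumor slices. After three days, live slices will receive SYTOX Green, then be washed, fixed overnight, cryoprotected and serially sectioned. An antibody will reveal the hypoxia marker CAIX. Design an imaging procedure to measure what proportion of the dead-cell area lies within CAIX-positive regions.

**Solution.** The design assumes that a marker stays within its original boundaries until it is read. If a route out opens at any stage, whatever lies nearby gets counted too.

The dead regions correspond to the injection site or the productive sacs. Cells that were alive at labeling are the neighbors, and after fixation and cutting their membranes no longer exclude dye. If they turn green, death will seem to extend through well-oxygenated tissue, hiding any real association with hypoxia.

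SYTOX Green can remain localized through fixation and sectioning, yet spread to all nuclei on wetting, probably from residual dye. The other fields limit escape with smaller injections or tighter membranes, whereas here the remedy is the order of imaging.

Bring slides to room temperature in a closed container with desiccant and air-dry them in darkness. Image the dye and tissue outline before adding any buffer or mountant. Then stain for CAIX, reimage, and align by edges and holes, never by CAIX itself. Outline the dead regions on the dry image and transfer those outlines to calculate the overlap.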